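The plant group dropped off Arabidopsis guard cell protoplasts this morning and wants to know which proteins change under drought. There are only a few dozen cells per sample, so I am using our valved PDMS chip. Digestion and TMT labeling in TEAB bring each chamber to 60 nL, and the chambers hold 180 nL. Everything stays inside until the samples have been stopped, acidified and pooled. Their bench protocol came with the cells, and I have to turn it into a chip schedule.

Their protocol stops labeling with hydroxylamine, and I can't carry that over. Once formic acid follows it inside PDMS, I risk darkened channels and bubbles that displace these tiny samples. I will use Tris, whose amine soaks up leftover TMT. The TEAB can stay, since changing the quencher should be enough.

Do the volumes fit? Each addition is current volume × target / (stock − target). With 200 mM Tris at pH 8 and a 50 mM target, that gives 60 × 50 / 150, or 20 nL. Another 80 nL of 10% formic acid brings the acid to 5%. That totals 160 nL, so I have room.

I must book an hour of shaking between the Tris and the acid. Their 15 minutes might end before my chambers have even mixed. Pooling and C18 cleanup follow.

The evidence for this swap is qualitative, and the conditions may not be optimal. I will first photograph a blank run to confirm that it stays clear, and check that a test peptide added after quenching remains untagged.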